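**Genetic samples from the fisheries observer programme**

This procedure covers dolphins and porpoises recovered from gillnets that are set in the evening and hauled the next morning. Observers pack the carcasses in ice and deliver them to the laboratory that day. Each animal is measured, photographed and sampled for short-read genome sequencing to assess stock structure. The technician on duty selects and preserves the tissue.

1. **Record carcass condition.** Mummification can leave skin DNA fragmented, favouring deep muscle frozen without ethanol. These animals arrive about a day after death at most, so standard sampling applies.
2. **Collect skin.** On fresh carcasses, it usually offers the best yield and purity, with good integrity.
3. **Freeze it or immerse it in 96% ethanol.** Both preserve fresh skin well.
4. **Digest overnight before extracting.** Skin breaks down slowly.
5. **Check integrity by electrophoresis, then submit.** Labs differ on which tissue performs best, and concentration cannot establish fragment length.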